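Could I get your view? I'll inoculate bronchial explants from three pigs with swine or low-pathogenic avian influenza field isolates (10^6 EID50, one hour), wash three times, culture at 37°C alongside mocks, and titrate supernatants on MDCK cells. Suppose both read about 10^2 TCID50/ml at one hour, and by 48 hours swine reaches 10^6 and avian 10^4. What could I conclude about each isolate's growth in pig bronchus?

The first thing I'd consider is leftover inoculum, because bound virus can detach after washing and mimic growth. To explain the avian result, though, roughly a percent of your input, assuming about a millilitre of medium and comparable infectivity units, would have to be retained, released and still infectious after two days at 37°C. Since virus is also entering cells and decaying, that is unlikely to explain a hundredfold rise.

I'd also ask whether MDCK cells detect the two isolates equally well, since equal egg doses needn't mean equal MDCK titres. A constant difference cancels when you compare each isolate with its own one-hour value, and the matching baselines give no hint of a large mismatch. It could blur the exact gap, but is unlikely to create all of it.

Provided the mocks are negative and the pattern holds across the three pigs, you could conclude that both isolates replicate productively in pig bronchial explants. The swine isolate rises about 10,000-fold and the avian about 100-fold, so the avian isolate grows less well, yielding roughly a hundredth as much at 48 hours. That applies to these isolates at 37°C, and doesn't identify the cause of the difference or predict transmission between pigs.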